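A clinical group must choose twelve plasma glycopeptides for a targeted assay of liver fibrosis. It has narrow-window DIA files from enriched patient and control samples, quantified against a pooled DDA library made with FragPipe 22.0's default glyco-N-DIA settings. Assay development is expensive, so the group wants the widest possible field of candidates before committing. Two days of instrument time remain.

**1. Most people would first add DDA runs. Will that complete the field?**

No. The export rejects glycans lacking UniMod identifiers, possibly almost half the identifications, regardless of run count or glycan list.

**2. Where should candidates come from?**

Search the DIA files directly in Byonic, using MS1-derived precursors. Expect far fewer from DIA-Umpire and hardly any from MSFragger in DDA mode.

**3. Can the existing abundance ranking choose the panel?**

It ranks only exported candidates. Evidence on losses is thin, so calculate exported over identified unique peptide-glycan pairs, then verify and measure omitted candidates before choosing.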